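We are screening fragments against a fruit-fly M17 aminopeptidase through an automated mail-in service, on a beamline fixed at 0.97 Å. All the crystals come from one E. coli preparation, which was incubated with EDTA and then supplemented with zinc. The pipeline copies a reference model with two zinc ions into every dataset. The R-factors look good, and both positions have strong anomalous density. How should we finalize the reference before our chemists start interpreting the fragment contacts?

Send a reference crystal to a tunable beamline and measure it at both 0.98 and 1.305 Å, across the zinc edge, before finalizing anything. Manganese from E. coli can persist despite EDTA and added zinc, though its frequency is unknown. It would pass your present checks, and the pipeline would mislabel every structure.

Back-soak the crystal first and request a fluorescence spectrum, in which manganese appears at 5.90 keV and zinc at 8.64 keV. Preserve the Friedel differences, then make both anomalous maps using model phases and a common resolution limit, with sulfur peaks as your internal standard.

The long-to-short peak ratio at each site is your main evidence. About 0.2 indicates zinc, about 1.6 fits manganese, and values between suggest sharing. Because iron through copper also give rising peaks, let fluorescence or a further edge identify the element.

Rebuild the reference with that element's scattering factors and bond lengths, check occupancies, B-factors and difference density, and rerun the pipeline. Meanwhile, order elemental analysis and tell your chemists that the metal labels are provisional.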